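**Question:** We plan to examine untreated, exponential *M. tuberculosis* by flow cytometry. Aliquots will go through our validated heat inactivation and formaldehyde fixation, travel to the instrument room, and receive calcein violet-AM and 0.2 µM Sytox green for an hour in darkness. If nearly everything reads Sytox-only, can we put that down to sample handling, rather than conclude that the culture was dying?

**Best answer:** Blaming processing for a missing signal often makes me hesitate, because a label already held inside a cell can persist through treatment that kills it. When healthy, exponential *M. tuberculosis* is stained first and fixed afterwards, it reads about 90–95% calcein-only and 0–5% Sytox-only, provided the gate encloses the stained live cluster. In that workflow, even 60–70% points to gating or an ageing culture.

However, a signal has to exist before it can survive. Your cells meet the dyes only after being heat-killed, so they hold no calcein from when they were alive, and their damaged membranes will admit Sytox. You are effectively preparing the assay's dead control.

So yes, attribute that result to handling. It would say nothing about the culture's health before heating.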